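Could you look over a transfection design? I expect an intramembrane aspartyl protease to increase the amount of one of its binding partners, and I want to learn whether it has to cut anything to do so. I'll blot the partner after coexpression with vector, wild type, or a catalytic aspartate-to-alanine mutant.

Your only test of cleavage removes an aspartate, which can weaken binding too. SPPL2c aspartate mutants bind Frey less well and fail to raise it on coexpression, although an inactive PAL-motif mutant raises it.

In case your pair shares this behavior, include an inactive mutant retaining both aspartates. Replicate at comparable protease levels, checking inactivity against a known substrate. If the partner still increases, don't credit proteolysis. If both mutants fail, verify binding before leaning toward cleavage. Start by making a PAL mutant your fourth condition.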